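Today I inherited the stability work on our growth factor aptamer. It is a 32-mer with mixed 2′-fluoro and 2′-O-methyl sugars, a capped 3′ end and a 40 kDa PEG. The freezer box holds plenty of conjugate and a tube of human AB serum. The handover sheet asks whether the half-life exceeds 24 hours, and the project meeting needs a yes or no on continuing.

Human sera differ so much in nuclease activity that one aptamer can last a day in one and only an hour or so in another. If I use just this tube, my answer may mostly describe the tube. I can't count on the PEG to prevent that.

So I need at least three independent sera, never heat-inactivated, and something clinically proven to compare against. Ours is PEGylated, which makes PEGylated pegaptanib the fair partner. I'll see which serum degrades it fastest and save aliquots.

Then I'll run the pair in every serum at 37 °C, with matched concentrations and serum percentages. My zero gets quenched before the aptamer goes in. I'll need 5, 15 and 30 minutes as well as points out to a day. Denaturing PAGE gives the intact fraction, fitting exp(−kt) gives k, and 0.693/k gives each half-life.

I'll say yes if ours keeps up with pegaptanib in the aggressive serum, lasts long enough elsewhere and still binds. The evidence for that rule is slim, so I'll rerun close results. Pegaptanib is an eye drug, so systemic suitability stays open.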